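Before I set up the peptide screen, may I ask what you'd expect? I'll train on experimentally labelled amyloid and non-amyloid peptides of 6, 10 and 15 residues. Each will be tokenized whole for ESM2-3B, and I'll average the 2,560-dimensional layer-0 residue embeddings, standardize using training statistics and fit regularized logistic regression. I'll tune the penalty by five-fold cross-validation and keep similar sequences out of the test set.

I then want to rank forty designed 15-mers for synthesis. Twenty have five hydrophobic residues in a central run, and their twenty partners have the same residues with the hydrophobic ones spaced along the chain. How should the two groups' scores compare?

Your partners differ only in residue order, so the comparison depends on whether order reaches the classifier. Averaging does not necessarily remove it. After attention layers, each residue's vector reflects its neighbours, and the mean can distinguish a hydrophobic run from a spaced pattern. Layer 0, however, is the token lookup before any attention. ESM2 introduces position through rotary encoding inside attention, so a leucine at layer 0 has the same vector wherever it sits, even when you tokenize the peptide whole.

Your 2,560 features are therefore just amino acid frequencies multiplied by a fixed matrix. Standardization and logistic regression cannot recover the lost order. Cross-validation and the dissimilar test set could still look good, because composition alone predicts a fair amount of amyloid behaviour.

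I also wondered about the mixed training lengths. If your hexapeptides and 15-mers differ in source or positive rate, the model could learn that difference, particularly if start and end tokens enter the average. That could shift the scores, but it cancels exactly within your pairs, which share both length and composition.

Each clustered peptide will get the same score as its spaced partner, apart from floating-point rounding, and the two groups will have identical distributions. You will have twenty tied pairs ranked by composition, which says nothing about whether clustering promotes aggregation. To rank on arrangement, retrain on a contextual layer, such as the final layer 36, or add features such as longest hydrophobic run and maximum windowed hydrophobicity. Check that partners then score differently and, if your data allow, that the model ranks labelled peptides of similar composition correctly. I would synthesize intact pairs, since the central runs may well aggregate more readily even though this model cannot see them.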